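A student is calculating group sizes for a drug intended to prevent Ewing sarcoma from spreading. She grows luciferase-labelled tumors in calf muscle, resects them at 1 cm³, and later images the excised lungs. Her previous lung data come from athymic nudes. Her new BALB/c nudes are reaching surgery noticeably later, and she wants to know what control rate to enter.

The delayed surgery suggests that lung deposits may also be smaller. To glow, a lung must contain metastases, with probability p, and those must be detectable, with probability s. The luminescent fraction is therefore ps.

In BALB/c nudes, p can remain around 0.6 while small lesions push s toward zero. Assuming equal sensitivity, the observed difference between arms, s(p₁−p₂), then vanishes regardless of group size.

She should therefore section every lung and power on histological incidence. Because evidence is limited and mixed, she should first compare both readouts in about ten untreated mice.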